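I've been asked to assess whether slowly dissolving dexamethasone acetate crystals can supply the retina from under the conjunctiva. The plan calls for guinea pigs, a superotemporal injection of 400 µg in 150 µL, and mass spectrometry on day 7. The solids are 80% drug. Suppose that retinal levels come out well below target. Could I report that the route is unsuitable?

That is a lot of fluid for a small eye, so the solid will end up thinly scattered. Anything scattered like that meets more of the surrounding drainage along with more of its target. My crystals would touch extra sclera, but also extra conjunctival capillaries and lymphatics. If drainage gains more, I'd be blaming the route for a loss caused by dilution.

Sunitinib pamoate microcrystals can give severalfold higher retinal levels when the same dose goes in a tiny volume, probably for this reason. For my steroid and species that is only a suspicion, but it limits what I could report.

I'll add a concentrated arm before judging the route. If 80 mg/mL solids is injectable, 400 µg needs a little over 6 µL. Both arms will get identical masses of drug and excipient at the same posterior site, with only the saline differing. I'll measure the expelled dose and log reflux. If volume is the problem, the concentrated arm should read clearly higher on day 7.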